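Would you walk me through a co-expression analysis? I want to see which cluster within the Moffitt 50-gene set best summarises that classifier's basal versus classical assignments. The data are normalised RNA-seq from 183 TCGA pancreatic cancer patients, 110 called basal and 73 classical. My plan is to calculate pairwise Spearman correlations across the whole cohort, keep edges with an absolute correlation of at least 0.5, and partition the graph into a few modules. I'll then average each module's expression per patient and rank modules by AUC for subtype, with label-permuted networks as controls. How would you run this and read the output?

Correlations across a mixed cohort largely group genes that follow subtype together, so expect modules reflecting the basal and classical programmes. Absolute correlations also link opposing genes, so keep the signs for scoring.

Compute the Spearman matrix, apply your threshold and partition with Louvain or Leiden. Z-score each gene's log expression, flip any genes that oppose the rest of their module, and average per patient. Rank modules by AUC, oriented so that 0.1 counts as 0.9. Shuffling labels leaves the graph unchanged, so simply record the best AUC from each of about 1,000 shuffles.

Does choosing and scoring on the same patients inflate the winner? It does so only slightly, because modules are built without labels and you are choosing among a few with 183 patients. Your aim is also to describe these assignments, so no held-out cohort is needed.

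Expect high AUCs, since these genes defined the labels. Report the top module as the best summary of the classifier, using a paired bootstrap to identify near ties.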